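RNA interference is meant to reveal a gene's job by lowering that gene's product alone. In fly motor neurons, however, sustained knockdown of one synaptic gene can deplete its working partners, possibly because they are regulated together. The general difficulty is that an intervention's whole effect gets assigned to its named target.

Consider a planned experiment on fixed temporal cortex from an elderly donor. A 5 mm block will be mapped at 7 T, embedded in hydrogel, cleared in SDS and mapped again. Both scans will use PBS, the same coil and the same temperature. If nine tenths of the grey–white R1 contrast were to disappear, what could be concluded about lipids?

Clearing, like knockdown, reaches beyond its target, and the measurement pools the consequences. Lipid corresponds to the silenced gene, and the other tissue constituents to its partners, although they are lowered by dilution. The block can swell about threefold in volume and remains expanded in PBS. On a simple, unvalidated dilution model, that would make a true 30% residual look like 10%.

The result would thus not establish a 90% lipid share, and would probably overstate it. Before interpreting it, soak the unstained block in 47.5% thiodiethanol (TDE) until size and rates stop changing, verify that it is near its original volume, and rescan beside a vial of medium. Contrast can partly return. Present both losses, noting that any recovery may reflect the solvent as well as the shrinkage.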